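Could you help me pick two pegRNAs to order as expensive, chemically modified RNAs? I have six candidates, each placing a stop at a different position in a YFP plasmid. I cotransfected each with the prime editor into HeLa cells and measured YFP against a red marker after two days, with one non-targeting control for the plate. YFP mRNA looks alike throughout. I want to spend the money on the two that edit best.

The natural first move is to buy the two that dim YFP most. However, a nickase directed to a reporter can lower its protein while leaving the sequence and mRNA level unchanged. Your shared control misses that effect, so the scores are probably inflated, and unequal inflation could reorder your candidates.

Repeat the plate, giving every pegRNA a partner well with Cas9 H840A lacking reverse transcriptase. Include any second nicking guide in both wells. At 48 hours, read fluorescence and harvest DNA.

Deep-sequence each target and rank candidates by the share of aligned reads with exactly the desired change, recording indels separately. That ranking should decide your order.

As a cross-check, take YFP/red for the non-targeting (N), nickase (K) and editor (P) wells. Each guide's background is 1 − K/N, and 1 − P/K approximates the loss tied to editing. The approximation has not been validated, so compare it with the reads across replicates and favor sequencing where they differ. Don't substitute a flat discount, because the background needs measuring for your reporter in HeLa cells.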